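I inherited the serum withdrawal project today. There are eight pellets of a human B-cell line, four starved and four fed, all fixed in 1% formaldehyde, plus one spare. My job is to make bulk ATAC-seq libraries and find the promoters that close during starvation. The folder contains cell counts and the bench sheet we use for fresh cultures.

The sheet says 37 °C, and that is the line I need to change. Heat costs fresh nuclei some transcription start site (TSS) enrichment, but crosslinked nuclei gain around 50% at 55 °C. Since I am after promoters, I can accept a small loss at enhancers.

I will give 20,000 permeabilised nuclei 1 µL of loaded Tn5 in our Omni mix, then hold them at 55 °C for 30 minutes without shaking. Afterwards I will reverse crosslinks with SDS and proteinase K for 15 hours at 65 °C and purify.

Mitochondria could take half my reads or more, particularly with the hotter reaction. At one half, 30 million nuclear reads means ordering at least 60 million.

Support across cell lines is thin, so I will split the spare between both temperatures first. I will compare TSS enrichment, mitochondrial share and nuclear reads in a pooled peak set. That last measure may hardly move even if promoters improve. Starved and fed samples must then share one temperature, or I could create false motif differences.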